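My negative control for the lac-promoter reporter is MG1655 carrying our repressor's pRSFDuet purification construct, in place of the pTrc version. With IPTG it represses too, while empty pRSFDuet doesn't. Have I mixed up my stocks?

Probably not. MG1655 lacks T7 polymerase, but pRSFDuet is very high copy and can still make enough repressor to shut down a reporter. That expression can rise with IPTG, even around 10 µM, possibly because host polymerase transcribes through the vector's lac operator, so you may be inducing repressor and reporter together. The empty vector also carries lacI, so its failure to repress points to your insert rather than extra LacI.

I'd check in this order:

1. Run the purification construct at 0, 10 and 100 µM IPTG and your usual dose alongside empty vector, and blot for the tag. A band that strengthens with IPTG would explain your result, although a good repressor can work below detection. Since the reporter itself needs IPTG, it can't show whether the repressor is being induced.
2. Streak the stock on kanamycin and on your pTrc antibiotic, usually ampicillin, allowing for the reporter's marker. Colony PCR with backbone primers will settle any mix-up.
3. Induction alone doesn't mean the host is a DE3 strain. If you see purification-scale amounts, PCR for the T7 polymerase gene and retransform into verified MG1655.

Either way, replace this control, since even uninduced it may make repressor. Empty pTrc matches your backbone, and pTrc carrying a DNA-binding mutant of the repressor is better still, because it also matches the expression burden.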